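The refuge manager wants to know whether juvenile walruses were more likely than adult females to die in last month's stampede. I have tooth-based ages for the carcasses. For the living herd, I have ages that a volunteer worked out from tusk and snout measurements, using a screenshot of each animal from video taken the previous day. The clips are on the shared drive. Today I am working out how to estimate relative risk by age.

My denominators worry me. Unnoticed tilt shortens tusks in screenshots, so some living adults will have been counted as juveniles, while tooth ages escape that bias. Juvenile risk would then look too low. I'll reopen each clip, however good its screenshot, compare frames, and remeasure where the tusk is most perpendicular to the viewing direction. Failing that, I'll pool into 0–2, 3–5 and 6+ years and say that live ages likely skew young, so the risk to 3–5-year-olds relative to adults is probably still understated.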